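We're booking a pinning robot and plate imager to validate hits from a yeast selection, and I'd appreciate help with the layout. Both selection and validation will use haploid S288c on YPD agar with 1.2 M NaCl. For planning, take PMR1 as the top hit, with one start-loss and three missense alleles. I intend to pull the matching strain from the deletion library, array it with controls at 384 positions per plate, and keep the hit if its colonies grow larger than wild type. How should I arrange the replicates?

Your library strain lacks the whole PMR1 coding region, whereas all four of your alleles are small changes within it. In this background on high-salt agar, that difference reverses the result. Evolved start-loss and missense alleles confer resistance and the deletion confers sensitivity, so your rule would drop the right gene however many replicates you pinned. The deletion possibly removes something the evolved alleles retain, or interferes with an adjoining gene.

Change the strain list first.

1. Engineer the start loss and at least one missense allele individually into the native locus of the unevolved ancestor, and sequence the edits. Give the wild-type control any marker that they carry.

2. Put the ancestor, engineered strains, corresponding evolved clones and library deletion on every plate. Scatter replicates of each across the interior, and fill the border with colonies that you will not score.

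3. Pin from the same source onto YPD and YPD with 1.2 M NaCl, on several replicate plates. Lithium plates or ENA1 reporter fluorescence cannot replace the salt plates, since the deletion and evolved alleles both score positive in those assays.

4. Image at matched times and express colony size relative to the control on the same plate. Confirm the ranking with tenfold dilution spots on both media.

5. Compare each engineered strain with its evolved clone. A match shows that the allele is sufficient.

6. For any shortfall, one route is a backcross to an unevolved strain. Mostly 2:2 tetrads indicate one locus. Sequence a pool of at least 18 resistant spore clones and another of at least 18 sensitive ones, each mixed in equal cell amounts. A single causal variant and tightly linked changes should approach 100% and 0% of reads respectively, and unlinked passengers about half.

Book the robot for when the edits are ready, and let their colonies decide whether PMR1 stays.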